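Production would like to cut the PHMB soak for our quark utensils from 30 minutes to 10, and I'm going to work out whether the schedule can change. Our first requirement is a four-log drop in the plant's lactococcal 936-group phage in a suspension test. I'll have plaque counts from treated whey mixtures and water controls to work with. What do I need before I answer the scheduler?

Most people would count one plate at each of the two times and approve the shorter soak if the numbers looked alike. With PHMB and these phages, though, I should expect titers to dip and recover, with plenty surviving even above label strength. I could end up building a schedule around a dip. Phage clumping is a possible cause, but I can spot bad counts without settling that.

First, I'll combine 10 µL lysate, 90 µL water and 100 µL 10% whey for 2 minutes, targeting about 10⁷ plaque-forming units (PFU) per mL. Then I'll add 800 µL sanitizer, at final strengths bracketing the label dose, or 800 µL water.

Second, I'll draw 20 µL before that addition and at 2, 10, 20 and 30 minutes. Each sample goes into 980 µL M17 broth containing 3% Tween 80, 3% sodium thiosulfate, 0.3% L-cysteine and 0.3% L-histidine.

Third, I need to know that this stops the sanitizer. Matching amounts of phage go into already neutralized product and into water. If the product gives clearly fewer plaques, I'll improve neutralization and rerun. Without this check, I can quote survivors but no kill figure.

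Fourth, I'll plate each tenfold dilution in double-layer agar, carrying on past the first likely blank. Every count gets its own calculation, with dilution as a fraction: PFU/mL = plaques × 50 ÷ (mL plated × dilution). I'll divide the pre-addition titer by five for the added volume.

Fifth, I'll compare them. Consistent titers let me quote log₁₀(control ÷ treated) as a PFU reduction. Rebounds or mismatches larger than the water control's variation leave me with minimum survival only. For the short soak, that is the highest well-supported titer at 10, 20 or 30 minutes, since anything infectious later had also survived minute ten.

If that clearly exceeds 0.01% of the control, I'll turn down the shorter soak. If the 30-minute survivors do too, I'll tell production that the current treatment also needs replacing.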